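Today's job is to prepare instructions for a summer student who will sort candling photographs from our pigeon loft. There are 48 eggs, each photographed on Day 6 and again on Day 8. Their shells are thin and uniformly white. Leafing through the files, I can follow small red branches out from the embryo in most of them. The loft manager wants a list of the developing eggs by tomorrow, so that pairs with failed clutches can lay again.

My first thought is to use vessels, provided that a living embryo would reliably show them. That assumption fails in photographs of colored, spotted eggs, where the shell can obscure the network and a beginner may write off a healthy embryo. With eggs like those, I would ask about the crispness of the air-cell outline.

Ours are thin and white, and even the small branches come through on camera. I have no reason to depart from normal candling practice.

I'll tell the student to mark an egg as developing when vessels radiate from the embryo and the network has expanded by Day 8. A blood ring or a collapsed network means the embryo has died. An egg that stays clear on both dates goes down as infertile or lost very early. Any picture that is out of focus should be retaken.

I'll put an example of each category on the sheet and look at uncertain eggs myself when I visit the nests. Then the manager can have the list.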